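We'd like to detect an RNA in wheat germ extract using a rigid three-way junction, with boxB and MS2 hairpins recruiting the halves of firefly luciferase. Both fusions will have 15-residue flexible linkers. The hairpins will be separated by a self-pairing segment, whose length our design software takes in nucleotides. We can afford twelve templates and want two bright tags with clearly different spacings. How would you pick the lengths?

Your adjustable segment is a double helix built into a stiff support. Each added pair will both displace and rotate whatever it carries, so two attached proteins can pass out of alignment and back into it as the segment grows.

For you, that could mean a band of dark designs with working ones beyond it. It would be easy to enter 0 through 11 in the software and believe that you had covered a turn. Since those nucleotides supply both strands, you would have covered about half, and might conclude that only compact tags work.

In a four-way MS2/PP7 junction with NanoLuc, roughly 8 extra nucleotides kill the signal despite flexible linkers, while roughly 18 bring part of it back. These probably correspond to a half and a full turn. Your junction and enzyme differ, so take that as a reason to search widely, without assuming the same positions.

Spend the twelve templates on your most compact design and additions of 2, 4, 6 and so on up to 22 nucleotides. Fold each complete RNA, count the pairs actually gained, and assign about 33 degrees to each. Assay at matched RNA amounts against extract containing reporter alone. If phase matters, you should see two favourable regions separated by a trough, and can take one tag from each.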